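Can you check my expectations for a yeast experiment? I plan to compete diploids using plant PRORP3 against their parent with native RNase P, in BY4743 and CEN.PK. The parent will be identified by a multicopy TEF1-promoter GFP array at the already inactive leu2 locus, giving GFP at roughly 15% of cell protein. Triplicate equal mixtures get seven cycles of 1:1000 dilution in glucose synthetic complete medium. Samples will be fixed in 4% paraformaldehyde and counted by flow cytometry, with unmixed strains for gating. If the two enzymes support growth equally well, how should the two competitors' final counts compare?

Equal enzymes would give equal counts only if everything else about the competitors were neutral, so the label needs a close look. Inserting at an already inactive leu2 locus avoids losing a gene, but it does nothing about the cost of expression. Making 15% of cell protein as GFP diverts ribosomes, amino acids and energy from growth, and only the parent pays. In fast-growing yeast on glucose, I would roughly estimate a growth rate penalty of 10 to 15%.

Each 1:1000 dilution allows about ten doublings, so seven cycles give about 70 generations. Even a 1% penalty would shift the ratio about 1.6-fold. A 5% penalty gives roughly 10:1, and 10 to 15% gives on the order of 100:1 to 1,000:1. The likely burden is therefore far larger than needed to spoil the comparison, and it should apply in both backgrounds.

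The array can also shrink by recombination, and cells with fewer copies will be favoured. That could soften the decline, although any that became dark would be counted as PRORP3 cells. Paraformaldehyde dims GFP somewhat, but at this expression level the fixed cells should remain far above autofluorescence, so fixation is unlikely to matter. Your unmixed strains will set the gates, but won't measure the competitive cost.

If the enzymes support growth equally well, expect the unlabelled PRORP3 strain to take over in both BY4743 and CEN.PK, probably reaching around 99% or more of the final count. That would look like an advantage of the plant enzyme and could even conceal a real defect. I would use a much weaker, single-copy label, swap it between competitors, and run labelled parent against unlabelled parent in each background. Sample every cycle and compare the slopes of the log ratios, subtracting the label's cost to obtain the enzyme's effect.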